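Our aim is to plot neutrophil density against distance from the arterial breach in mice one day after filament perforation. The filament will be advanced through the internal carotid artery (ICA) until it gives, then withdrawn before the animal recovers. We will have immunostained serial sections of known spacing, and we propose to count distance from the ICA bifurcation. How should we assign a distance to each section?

A blindly advanced filament does not always exit at the bifurcation. In mice, it can pierce the proximal intracranial ICA or the proximal anterior cerebral artery (ACA), and the feel of the insertion does not identify the site. Proximal ICA punctures can make up half or more in freshly euthanized animals. They occur in live ones too, at a frequency that isn't established.

1. Let x be a section's position along the artery, t the position of the tear and b that of the bifurcation. The distance you need is d = x − t.
2. Your proposed distance is x − b, which equals d + (t − b). Each profile is therefore shifted by that mouse's own offset. Averaging shifted profiles can flatten a real peak, and a bifurcation block may omit the peak altogether.
3. You must therefore find t in each animal, which depends above all on keeping enough tissue. Collect the whole intracranial ICA from the carotid canal, with a middle cerebral artery stump and the proximal ACA. This covers the known sites, though how reliably it preserves an intact tear is unknown.
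4. Section from the proximal end, numbering every section. Identify the complete breach through the wall, and call its central section k.
5. For cross-sections at spacing h along a straight stretch, section i lies at d = (i − k) × h. Around bends or into branches, measure along the reconstructed centerline instead.
6. If there is no complete breach, examine the stump in the skull base, or try decalcifying bone and artery together. If it remains unfound, d is undefined for that mouse.
7. Calculate neutrophils per unit area in common distance bins for each mouse, then average across mice.

Build the curve only from animals with a located tear, and report how many could not be aligned.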